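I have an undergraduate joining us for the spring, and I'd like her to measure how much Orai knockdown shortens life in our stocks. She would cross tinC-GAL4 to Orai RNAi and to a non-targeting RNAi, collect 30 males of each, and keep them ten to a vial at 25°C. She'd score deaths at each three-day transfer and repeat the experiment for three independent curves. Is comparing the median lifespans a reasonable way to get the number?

Most people would simply age the intact males and subtract one median from the other, and that is right here. The comparison misleads when Stim or Orai is knocked down with 4xhand-GAL4, because many of those flies have blistered or torn wings, and carrying them causes much of the early death in males. Your driver is tinC-GAL4, which spares the wings, so there are no damaged wings to inflate the gap. Have her run the three curves as you describe and report the control median minus the knockdown median.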